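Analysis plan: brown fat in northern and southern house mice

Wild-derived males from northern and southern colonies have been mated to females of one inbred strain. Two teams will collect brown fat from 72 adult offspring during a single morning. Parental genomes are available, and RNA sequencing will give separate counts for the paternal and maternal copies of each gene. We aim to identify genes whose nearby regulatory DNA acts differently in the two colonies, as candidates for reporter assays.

A ratio between two alleles cancels only those influences that multiply both by the same factor. If one allele responds more strongly to temperature or the circadian clock, the ratio moves during collection. In field plants, an hour or two can shift more genes than differ between populations. The effect may be smaller in housed mice, so we will measure it.

1. Northern and southern cages will be paired within randomised rack blocks. Each team will alternate between origins, recording order, time, team and cage position. This is the main safeguard, and age matching or randomised library preparation cannot replace it.

2. We will call SNPs from parental DNA, phase them against the inbred strain, and discard reads that map differently after allele swapping. Within each sample, SNPs must show both alleles, at least ten reads and an absolute log2 ratio below two. This sacrifices extreme true imbalance. Each assignable read will count once per gene.

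3. We will plot origin against actual collection order. Should the groups not overlap, we will report differences as confounded and repeat the collection interleaved, since adjustment would rest on extrapolation.

4. Given overlap, each gene will be fitted with precision weights as log2(wild count/inbred count) = origin + block + team + a cubic polynomial of order within each team. We will simplify the curve if few samples are informative.

5. The numbers of genes responding to order and to origin will appear together, along with origin effects before and after adjustment.

6. We will check that each sample's log ratios are roughly symmetric about zero, that variation exceeds counting noise, and that siblings agree best where they share haplotypes. Passing validates the counts without excluding confounding.

Remaining differences will be treated as support for cis-regulatory divergence in brown fat under this housing. They will not establish cold adaptation.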